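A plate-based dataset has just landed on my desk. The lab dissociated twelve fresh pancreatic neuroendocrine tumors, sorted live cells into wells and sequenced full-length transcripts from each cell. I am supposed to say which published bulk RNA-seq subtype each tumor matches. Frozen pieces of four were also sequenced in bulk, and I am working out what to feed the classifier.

Adding every well is tempting, but digestion and sorting decided which cells reached those plates. The total would not reliably rebuild the tissue, and surplus leukocytes could sway the label. My primary input will be each tumor's summed raw counts from neoplastic cells only, identified through markers and inferred copy number. I will keep the all-well total just for comparison. Others have had mixed success, and a subtype resting on stromal or immune genes could be lost, so I need to check which input better matches the four frozen pieces.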